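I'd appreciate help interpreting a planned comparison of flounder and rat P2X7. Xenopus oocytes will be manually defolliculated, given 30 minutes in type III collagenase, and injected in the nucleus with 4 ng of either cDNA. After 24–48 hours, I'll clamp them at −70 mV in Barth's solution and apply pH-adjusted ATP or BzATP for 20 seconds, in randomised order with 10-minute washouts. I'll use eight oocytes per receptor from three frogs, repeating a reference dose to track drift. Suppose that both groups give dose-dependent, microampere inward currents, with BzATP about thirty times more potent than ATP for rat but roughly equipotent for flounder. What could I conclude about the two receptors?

I'll follow the signal from the injected cDNA. Nuclear delivery and trafficking will vary, changing the number of surface receptors, but that mostly scales the current and should largely cancel from a potency ratio.

Next, the agonist enters Barth's solution, where calcium and magnesium bind some of it. This raises apparent EC50 values, but both receptors meet the same solutions, so it is unlikely to create a thirtyfold contrast.

At the membrane, could the agonist activate the oocyte's own receptors? Native purinergic responses arise mainly in follicle cells, which your preparation removes. Any remainder would need to supply microamperes and differ systematically with the injected cDNA, which is implausible, as a few uninjected oocytes would confirm. Calcium entry may add some chloride current, but this follows P2X7 opening and should affect both agonists similarly. Randomisation, washouts and the reference dose cover drift.

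I'd conclude that both cDNAs produce functional ATP-gated receptors with different agonist selectivity: rat strongly prefers BzATP, while flounder does not under these conditions. The individual EC50 values will show whether flounder is less sensitive to BzATP, more sensitive to ATP, or both, although potency alone cannot separate binding from gating.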